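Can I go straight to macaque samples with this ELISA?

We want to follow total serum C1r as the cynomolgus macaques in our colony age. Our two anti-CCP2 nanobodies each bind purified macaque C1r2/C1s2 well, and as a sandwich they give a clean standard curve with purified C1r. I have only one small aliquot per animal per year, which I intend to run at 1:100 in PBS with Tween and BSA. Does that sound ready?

Not yet, because those wells could come out blank. Circulating C1r belongs to the calcium-dependent C1 complex, where epitopes available on purified tetramer are probably hidden. Neither omitting calcium nor diluting a hundredfold reliably frees it. Break up the complex by including 1 mL of 0.5 M EDTA per 100 mL of diluent, giving 5 mM, for both samples and calibrators. This rests on thin evidence that may not extend to your pair or species. Before thawing the collection, try spare serum and purified C1r in both diluents, looking for an improvement specific to serum.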